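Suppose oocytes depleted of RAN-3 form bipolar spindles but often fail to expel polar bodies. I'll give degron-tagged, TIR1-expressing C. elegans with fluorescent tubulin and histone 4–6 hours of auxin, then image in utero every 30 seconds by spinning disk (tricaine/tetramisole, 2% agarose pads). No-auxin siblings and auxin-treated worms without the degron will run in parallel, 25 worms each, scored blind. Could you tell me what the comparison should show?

Auxin-treated degron worms should build bipolar spindles but often fail to extrude polar bodies, leaving extra maternal chromatin in the embryo, while both control groups should extrude them almost every time.

Anaesthetic, compression, illumination or strain background could also disturb extrusion. To explain the difference, however, they would have to act selectively on the depleted worms. All groups share the mounting and imaging, the no-auxin siblings share the genotype, and the worms without the degron cover auxin itself. With blind scoring, 25 worms each is enough to reveal a frequent defect. The excess failures can therefore be attributed to RAN-3 depletion.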